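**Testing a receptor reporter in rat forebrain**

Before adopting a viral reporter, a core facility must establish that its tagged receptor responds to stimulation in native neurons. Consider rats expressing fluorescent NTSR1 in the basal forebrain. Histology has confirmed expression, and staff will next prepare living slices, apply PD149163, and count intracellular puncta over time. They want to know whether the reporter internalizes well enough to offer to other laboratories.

Puncta accumulate when activated receptors leave the membrane for endosomes, whatever the source of the ligand. Cutting brain tissue probably releases its own neurotensin, so this process can begin well before imaging. After conventional recovery, even healthy neurons may have spotted interiors and depleted surfaces, making a good reporter seem unresponsive.

Prevent this by **keeping the tissue in 1 μM SR48692, a reversible antagonist, until it goes under the objective**. Some antagonist may follow it there, but concentrated agonist can still produce clear internalization.

Prepare two carbogenated solutions, each containing (mM) 25 NaHCO₃, 25 glucose, 2.5 KCl and 1.25 NaH₂PO₄. The cutting solution also contains 87 NaCl, 75 sucrose, 0.5 CaCl₂ and 7 MgCl₂. The imaging solution instead contains 125 NaCl, 2 CaCl₂ and 1 MgCl₂.

Section at 250 μm and 4 °C. Give the slices 30 minutes in cutting solution at 33 °C, then store them in it at room temperature. The antagonist must be present throughout storage and may be added from the start of warming.

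Place a slice in antagonist-free imaging solution at 31–34 °C and record its starting stack, expecting a few puncta. Introduce 10 μM PD149163 and record every quarter hour for an hour, scoring vesicle-sized spots against that first count. Look for divergence within 15–30 minutes from untreated and continuously blocked slices, which should remain steady or decline slightly. Afterward, clean antagonist-exposed equipment with 70% ethanol followed by water, and replace anything exposed to agonist.

These settings rest on limited experience in mouse midbrain, so verify the benefit in rats by also stimulating slices without pretreatment. Extend washout if bright membranes respond sluggishly, and treat potency, onset and low-dose measurements cautiously. Other receptors need separate validation. Delta opioid receptor redistribution after slicing, for example, calls for suppressing electrical activity by ion substitution, because antagonist does not reverse it.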